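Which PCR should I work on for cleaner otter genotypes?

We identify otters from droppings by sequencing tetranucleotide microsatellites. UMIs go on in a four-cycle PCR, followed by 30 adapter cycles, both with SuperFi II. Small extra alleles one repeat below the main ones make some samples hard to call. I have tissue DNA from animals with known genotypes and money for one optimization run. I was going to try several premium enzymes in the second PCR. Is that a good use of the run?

Spend the run on the enzyme in your first PCR. Barcode the same tissue DNAs with Phusion Hot Start II and with SuperFi II, each in its own buffer, and leave the second PCR alone.

Your extra alleles look like stutter from strand slippage. Although both enzymes proofread and carry a DNA-binding domain, barcoding with Phusion may roughly halve it, for reasons nobody has established. Cycle counts are misleading here, since changing the adapter enzyme can achieve less, even in uncollapsed reads. UMIs won't level things either. An early slip can dominate its family, so consensus lowers stutter around threefold while leaving the ratio between enzymes about the same.

For each locus, calculate reads one repeat short divided by all assigned reads, using animals with no true allele at that position. Repeat on consensus sequences from families of at least three reads. Check the share of reads that map to your loci too, then set new calling thresholds for the winner.

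This advice rests on few loci, and your otter markers or enzyme lots may show a different gap.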